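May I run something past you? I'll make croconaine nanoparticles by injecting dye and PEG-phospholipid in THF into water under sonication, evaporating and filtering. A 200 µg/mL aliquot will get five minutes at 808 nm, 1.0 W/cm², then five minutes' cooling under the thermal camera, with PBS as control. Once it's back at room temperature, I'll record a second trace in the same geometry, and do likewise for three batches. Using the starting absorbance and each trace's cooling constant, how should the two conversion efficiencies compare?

The two efficiencies should be essentially the same in each batch, probably within a few percentage points and with no consistent drop on the second run.

The calculation depends on the temperature rise, the absorbed power and the heat loss obtained from the cooling constant. With the same volume, container, geometry and starting temperature, heat loss stays put. Could the first exposure bleach the dye, though? Then your starting absorbance would overstate the light absorbed the second time, and that efficiency would look lower. But this needs substantial dye loss in five minutes. Croconaines shed their excitation very quickly as heat and make little singlet oxygen, so they resist bleaching, and warming by a few tens of degrees shouldn't decompose them. At 200 µg/mL the sample probably also absorbs most of the beam, so losing a little dye would barely alter the heating.

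I'd therefore expect nearly overlapping traces, with PBS warming only slightly and any differences between batches likely exceeding those between repeats.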